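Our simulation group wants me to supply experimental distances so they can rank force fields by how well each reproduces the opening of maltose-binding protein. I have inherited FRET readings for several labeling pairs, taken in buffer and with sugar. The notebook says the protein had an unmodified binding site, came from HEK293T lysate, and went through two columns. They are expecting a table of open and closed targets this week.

I will withhold the open targets until I see a saturable maltose response of about the structural size. This protein may have stayed closed around something from the cells, even through two columns, and such targets would reward force fields that never open it. That cause is not firmly established, but comparing my paired readings will show whether switching is missing. If they all look closed, I will request W340A protein, whose weakened pocket can empty, and confirm switching between buffer and 10 mM maltose, enough to saturate its 280 µM Kd.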